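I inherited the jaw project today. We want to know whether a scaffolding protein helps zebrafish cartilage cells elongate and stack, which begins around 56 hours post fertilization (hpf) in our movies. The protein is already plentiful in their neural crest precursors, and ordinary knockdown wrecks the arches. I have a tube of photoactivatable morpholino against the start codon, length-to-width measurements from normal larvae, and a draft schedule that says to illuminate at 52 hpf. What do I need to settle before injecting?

Blocking translation does nothing to protein that a cell has already made. With only four hours for the morpholino to bind and the old supply to decay, my cells could stack normally on leftovers, and I would wrongly call the gene dispensable.

I should allow nearly a day. Onset minus 22 hours puts the light at 34 hpf. That feels uncomfortably early, since the arches are still developing, but the remaining protein will probably carry them for a while.

I am borrowing that figure from thin evidence on retinal polarity proteins, and mine could turn over faster. So I will try 28, 34, 40 and 46 hpf, and keep the latest time that clearly changes cell shape while leaving the arches intact.

First I need to confirm that my exposure, given at 5 hpf, reproduces the ordinary knockdown. Injected siblings will stay dark until fixation to reveal leakage. I will also count differentiated cartilage cells before measuring their shapes. If stacking looks normal, I won't believe it until staining shows the protein was depleted at 56 hpf.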